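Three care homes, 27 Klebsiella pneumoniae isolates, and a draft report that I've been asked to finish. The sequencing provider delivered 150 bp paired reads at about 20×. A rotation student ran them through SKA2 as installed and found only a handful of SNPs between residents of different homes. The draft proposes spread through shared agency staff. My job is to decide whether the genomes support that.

Before anyone blames the staff, I need to know whether the software produced that closeness. Out of the box, it keeps only k-mers observed at least five times. That suits 60× data, but at 20× real variants often miss the bar in one isolate or the other and simply go uncounted. The student's handful could be less than half of the real difference.

I can't repair the table with a multiplier, since that rough size comes from simulated alignments and may not fit these pairs. It has to be rerun.

I'll start with `ska cov` at the student's k, taking care to include the poorest samples. After checking the fit and where the histogram bottoms out, I'll give that cutoff to `ska build --min-count`, working from the original reads. My guess is 3. Then I'll check `ska nk` totals against a genome of roughly 5.5 Mb and lay the old and new distances side by side, with missing sites.

If the homes stay close, allowing for perhaps 10% of SNPs still unseen, shared transmission remains plausible. If the answer wobbles between reasonable cutoffs, I'll request deeper sequencing. Either way, depth and cutoff go in the report.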